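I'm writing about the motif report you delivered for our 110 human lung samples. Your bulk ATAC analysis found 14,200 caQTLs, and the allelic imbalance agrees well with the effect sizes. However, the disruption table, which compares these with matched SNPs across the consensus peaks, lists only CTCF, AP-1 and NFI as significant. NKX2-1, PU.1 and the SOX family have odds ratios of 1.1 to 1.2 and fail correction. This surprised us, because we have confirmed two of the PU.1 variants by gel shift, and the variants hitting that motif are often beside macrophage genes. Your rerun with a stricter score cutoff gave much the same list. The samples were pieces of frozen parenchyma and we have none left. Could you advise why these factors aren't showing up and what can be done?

The likeliest reason is that our test pooled all lung cell types. CTCF, AP-1 and NFI act in many of them, whereas PU.1 acts mainly in myeloid cells and NKX2-1 in epithelium. Their enrichment is diluted by motif matches in peaks where they never bind, which a stricter cutoff cannot fix. Your gel shifts and the nearby macrophage genes fit this explanation.

We suggest a reanalysis, which needs no tissue:

- We would assign peaks to cell types using public lung single-nucleus ATAC data, keeping shared peaks separate.
- We would retest within each group, drawing controls from that same group, matched for GC, allele frequency, accessibility and TSS distance.
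- We would check whether the stronger motif allele is the more accessible one, treating SOX factors as a family because their motifs are so similar.

The quickest check is PU.1 in macrophage peaks. A clear rise in its odds ratio there, but not in epithelial peaks, would support dilution.

If odds ratios rise but remain imprecise, power is limiting, and we would merge groups into broad lineages. If they stay flat, simple motif scores may be missing sequence context, and we would try pretrained cell-type accessibility models. Genotype interactions with estimated cell fractions could add support, although 110 samples will reveal only large ones.

Meanwhile, please don't read the table as evidence against these factors.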